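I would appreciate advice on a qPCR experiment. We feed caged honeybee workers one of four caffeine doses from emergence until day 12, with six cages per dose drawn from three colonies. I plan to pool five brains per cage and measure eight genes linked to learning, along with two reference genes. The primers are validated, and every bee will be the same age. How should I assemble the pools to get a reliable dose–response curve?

Classify the bees individually before pooling anything. By day 12, cages will hold differing mixtures of nurse-like and forager-like workers. These differ in hundreds of brain genes, so pool composition could bend your curve, and pooled brains cannot be separated afterward.

Collect surplus bees randomly, recording body weights, gut weights and blind hypopharyngeal gland scores. Give each unwashed, gutted abdomen ten minutes in hexane, concentrate to about 100 µL, and measure its hydrocarbons by gas chromatography–mass spectrometry. Cluster relative abundances by Ward's method on Euclidean distances, alongside nurses and pollen foragers from your hives. Bees grouping with foragers should be lighter and have smaller glands.

Then test state against dose in a binomial mixed model, nesting cage within colony. If dose has no detectable effect, make single-state pools balanced across doses and fit expression ~ dose + state + plate with the same random effects. If caffeine shifts state, assay randomly chosen individual brains and report both adjusted and unadjusted curves. The advantage of matching is reasoned rather than demonstrated, so check whether your eight genes differ by state.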